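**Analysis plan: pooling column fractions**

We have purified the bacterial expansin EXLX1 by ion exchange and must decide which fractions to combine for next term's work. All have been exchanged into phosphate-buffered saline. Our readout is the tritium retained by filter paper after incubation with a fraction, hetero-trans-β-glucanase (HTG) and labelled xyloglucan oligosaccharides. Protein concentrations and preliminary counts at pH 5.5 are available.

Retained tritium comes from HTG joining cellulose to the oligosaccharides, so expansin registers only as an increase over HTG alone. That increase is insignificant at pH 5.5, although HTG itself works best there. Pooling on the preliminary counts could therefore discard our best material.

1. We will first test fresh reference expansin against buffer, in triplicate, at pH 4.5, 5.5, 6 and 6.8. After subtracting inactive-HTG blanks, we will calculate R = counts with expansin / counts with buffer.
2. We will adopt the pH with the highest reproducible R and counts well above background. We expect this to be 4.5, with moderate stimulation at 6–6.8.
3. Fractions will be reassayed there with 0.33 mg/ml bovine serum albumin (BSA). Otherwise, protein-rich fractions might score merely by keeping HTG from sticking to the paper.
4. Activities will be read from a parallel reference dose curve, since the response may be nonlinear.
5. We will pool active fractions whose effect survives extra BSA.

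Supporting evidence is thin, so we will check recovery of reference expansin added to an inactive fraction.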